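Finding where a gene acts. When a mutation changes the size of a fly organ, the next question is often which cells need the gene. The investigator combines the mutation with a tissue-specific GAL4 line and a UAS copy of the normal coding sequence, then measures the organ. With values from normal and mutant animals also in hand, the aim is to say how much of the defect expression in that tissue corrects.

Measure correction against mutants carrying the same driver. Some drivers disrupt genes the tissue needs, as repo-GAL4 does in glia, and one copy may alter a mutant while leaving normal flies apparently healthy. Against driverless mutants, an aggravating driver hides rescue and a suppressing driver imitates it.

Obtain means for wild type (W), driver-only mutants (D), and mutants with driver and transgene (R), matching driver chromosome, dose and reporter between D and R. Report D − R with its confidence interval, and the fraction rescued, (D − R)/(D − W). Partial rescue may merely undo the driver's contribution.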